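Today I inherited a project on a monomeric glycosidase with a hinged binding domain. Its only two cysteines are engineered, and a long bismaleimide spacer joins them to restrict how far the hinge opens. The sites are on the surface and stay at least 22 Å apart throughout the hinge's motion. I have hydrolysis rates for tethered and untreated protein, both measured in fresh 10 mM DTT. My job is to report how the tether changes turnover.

I should use the untreated protein as my baseline and divide the tethered rate by its rate. That comparison becomes misleading when engineered cysteines sit about 4 Å apart, because they can form a disulfide that locks the control and may persist in routine DTT. Mine never come within 22 Å, so they cannot bond to each other within a molecule, and ordinary reducing buffer should handle exposed links between molecules. There is no reason for a reductant titration here. I will normalize for enzyme concentration and report the ratio with its uncertainty.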